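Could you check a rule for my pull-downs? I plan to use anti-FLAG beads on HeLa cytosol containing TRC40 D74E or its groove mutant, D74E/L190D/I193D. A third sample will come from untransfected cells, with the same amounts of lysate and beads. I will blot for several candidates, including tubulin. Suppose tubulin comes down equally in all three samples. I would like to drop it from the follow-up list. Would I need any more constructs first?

You would not. A partner that stays above background with the aspartate mutant does need a matching lysine mutant, since it can still be groove-sensitive, as golgin-84 is. In your scenario, however, just as much tubulin comes down from untransfected cells. That signal does not require the bait, so there is no TRC40-dependent binding for another mutant to examine. Run the three samples on one blot, with matched inputs and unsaturated exposures. If the tubulin bands are equal, call them background and take tubulin off your list.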